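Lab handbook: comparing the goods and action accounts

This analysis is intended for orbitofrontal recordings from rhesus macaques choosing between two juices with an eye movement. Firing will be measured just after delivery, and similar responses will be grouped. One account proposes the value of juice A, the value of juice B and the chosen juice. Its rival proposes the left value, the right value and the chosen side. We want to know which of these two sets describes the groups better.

A hasty analysis could mistake the top-scoring subset for the full list of encoded variables. When subset size is free to vary, maximising adjusted mutual information (AMI) in such data selects about half as many variables as regression, with the true count unknown. Here both sets contain three variables. No count is being estimated, so the usual comparison is sound.

1. Average responses by trial type and pool sessions with identical trial types and similar relative values, so that profiles are comparable.
2. Centre and scale responses and variables to unit length, so that shape drives the match. Mirror the responses to allow either sign.
3. Run spherical k-means and compare silhouettes with shuffled data to confirm that clusters exist. Leave out two-cluster solutions, which mirroring probably favours.
4. For each set, assign responses to the nearest signed variable by cosine similarity. Score both sets against the same clusters with AMI, which corrects for chance agreement.
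5. Average over pools by size, jackknife to show stability, and favour the set with the higher AMI.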